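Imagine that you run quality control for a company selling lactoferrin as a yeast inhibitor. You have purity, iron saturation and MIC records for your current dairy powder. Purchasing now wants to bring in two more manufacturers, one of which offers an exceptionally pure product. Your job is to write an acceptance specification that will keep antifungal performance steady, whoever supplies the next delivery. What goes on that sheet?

Most of us would multiply purity by the unoccupied fraction of iron sites and set a minimum. Unfortunately, that rule could pass a lot with roughly a sixteenth of the activity you need. Clean, intact lactoferrin scores beautifully, yet it can lag far behind powder containing fragments of the protein. Tightening the iron limit will not repair that.

So build your specification in three moves. First, record each supplier's fragment profile, using gel lanes of 2 and 100 micrograms backed by mass spectrometry. Second, take every product in three states, untouched, stripped of iron and loaded with iron, and quantify protein and iron afresh. Third, measure their MICs in one run. Reading across the stripped samples tells you how much the manufacturer matters. Reading within a product tells you how much iron matters.

Keep a ceiling on saturation, because loading can switch off even a potent powder. Alongside it, require a fragment profile resembling your working material and an MIC within one doubling of it. Why keep the bioassay? The evidence for fragments is still correlational, so bands alone cannot guarantee performance.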